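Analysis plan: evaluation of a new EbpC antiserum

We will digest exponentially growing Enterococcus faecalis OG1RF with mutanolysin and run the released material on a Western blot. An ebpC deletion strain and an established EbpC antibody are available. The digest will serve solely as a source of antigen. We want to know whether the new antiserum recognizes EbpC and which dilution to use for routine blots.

A hurried write-up might say that the antiserum detects "covalently anchored EbpC," which a digest cannot show. In enterococci with no sortases, a pilin can be absent from the medium, withstand mild SDS and LiCl washes, and still be released by mutanolysin. Anchoring claims therefore require a sortase-null strain compared with the wild type across all fractions. Here, however, the digest only supplies antigen. How EbpC was held on the cell does not affect that use, so we will run an ordinary antibody test without a sortase mutant.

1. We will grow the wild type and the ebpC deletion strain to similar densities and harvest equal cell equivalents, calculated as optical density multiplied by culture volume.
2. We will digest both pellets with mutanolysin in 0.5 M sucrose with protease inhibitors, centrifuge them, and keep the supernatants.
3. We will boil the samples in SDS sample buffer, run replicate pairs of lanes, and transfer them. A total-protein stain will confirm comparable loading and transfer.
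4. We will block the membrane, cut it into strips that each carry both strains, and probe them with a dilution series of the new antiserum.
5. We will probe one further strip with the established antibody to confirm that EbpC is present, and another with secondary antibody alone to reveal its background.
6. We will image the strips at the same exposure. Signal will count as specific if it matches the established antibody's pattern and is absent from the deletion strain.

We will accept the antiserum on that criterion and adopt the most dilute preparation that gives a clear specific signal with low background.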